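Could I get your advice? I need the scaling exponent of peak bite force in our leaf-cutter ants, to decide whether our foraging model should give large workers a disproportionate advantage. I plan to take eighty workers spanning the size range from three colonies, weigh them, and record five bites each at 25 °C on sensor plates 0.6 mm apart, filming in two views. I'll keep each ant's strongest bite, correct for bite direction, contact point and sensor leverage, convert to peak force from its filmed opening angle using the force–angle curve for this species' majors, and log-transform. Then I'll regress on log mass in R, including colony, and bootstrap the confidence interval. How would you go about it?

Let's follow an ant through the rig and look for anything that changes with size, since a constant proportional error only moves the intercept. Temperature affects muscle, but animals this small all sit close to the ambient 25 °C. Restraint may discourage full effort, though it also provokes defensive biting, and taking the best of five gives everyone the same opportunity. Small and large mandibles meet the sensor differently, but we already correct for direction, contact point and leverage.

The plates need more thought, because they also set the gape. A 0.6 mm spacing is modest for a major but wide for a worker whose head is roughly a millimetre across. Small ants will open wider, but does that put them further from their own best angle? That depends on fibre length and joint geometry, which need not stay in proportion in workers whose head shape changes with size. The majors' curve assumes one optimum for everyone. If small workers peak at wider angles, we could inflate forces that were already near their peak and flatten the slope, hiding a real advantage for large workers. The opposite mismatch could invent one. Bootstrapping would reveal neither, and with one spacing we cannot separate angle from mass. Even a matched angle would leave different sizes at different distances from their optima.

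I would vary plate spacing within small, medium and large classes, with at least eight ants each, spanning enough angles to locate each class's peak. After your geometric corrections, convert each bite using the curve for that ant's size, sharing one curve only if the classes agree, and then run the regression as planned.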